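A process can pass an early milestone and never finish, so counting milestones inflates the success rate. That connects two things I've been reading about.

Malaria parasites form cysts in a mosquito's gut before moving to its salivary glands. At high temperatures many infections get only as far as the gut. Anyone who treats every cyst-bearing insect as a future infectious one will badly overshoot.

LOVTRAP frees a protein from mitochondria under blue light and should recapture it in darkness. Its sensor does switch back quickly, but the cargo can remain adrift, probably partly because the anchors aggregate. Timing recovery by the sensor is too optimistic.

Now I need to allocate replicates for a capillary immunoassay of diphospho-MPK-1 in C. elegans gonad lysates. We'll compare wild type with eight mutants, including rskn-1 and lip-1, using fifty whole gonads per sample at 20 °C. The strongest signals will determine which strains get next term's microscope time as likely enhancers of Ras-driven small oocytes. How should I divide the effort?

My ranking would rest on a milestone too. Phosphorylation matches the cyst or the reset sensor, and altered oocyte growth matches gland invasion or recapture. Lysis adds a problem of its own by erasing location. More replicates could just make me surer of a false enhancer.

I don't know how much loop signal this instrument will register, but such signal doesn't establish pathway gain. The rskn-1 mutant has it, yet suppresses activated Ras and enhances weak mpk-1. The activation linked to small oocytes comes precociously, in early pachytene.

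I'll limit lysates to three independent preparations and put the remaining effort into pooled staining, scored by region, and crosses to activated let-60 and weak mpk-1 at 20 and 25 °C. Next term's slots will go to mutations that worsen the let-60 oocytes and improve the mpk-1 ones. Because laboratories find conflicting directions for lip-1, I won't use it as a positive control, and will score its regions and oocytes like any unknown.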